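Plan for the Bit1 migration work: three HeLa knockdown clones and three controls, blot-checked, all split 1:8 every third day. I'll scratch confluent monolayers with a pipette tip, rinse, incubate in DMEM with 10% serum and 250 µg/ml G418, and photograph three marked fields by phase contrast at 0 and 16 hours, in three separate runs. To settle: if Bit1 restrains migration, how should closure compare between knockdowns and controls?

What we see in these photographs is bare plastic being covered, which can happen through crawling, spreading or division. So we should ask whether faster division in the knockdowns could pass for faster migration.

Let's size that up. HeLa cells double roughly daily, so 16 hours allows at most about a 1.6-fold increase, and less in a crowded monolayer. Even a 20% faster growth rate would give only roughly 10% more cells, mostly far from the edge. Over three days, that same advantage would give about 50% more cells, which we would probably notice in flasks all kept on the same 1:8 schedule. Division could therefore nudge closure, but it is unlikely to create a clear difference. If Bit1 had no effect on movement, we would expect overlapping closure in the two sets, with scatter among clones. Having three of each helps us separate a knockdown effect from one clone's quirks.

If Bit1 restrains migration, we should see the knockdowns close more of their starting gap by 16 hours than the controls, leaving a narrower wound. We can run the plan as written, comparing the percentage of initial area closed in each marked field.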